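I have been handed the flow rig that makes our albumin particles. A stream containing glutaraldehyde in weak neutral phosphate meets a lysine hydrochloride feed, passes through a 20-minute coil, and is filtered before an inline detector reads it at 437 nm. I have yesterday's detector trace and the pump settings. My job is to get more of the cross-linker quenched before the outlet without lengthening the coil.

Most people would turn up the lysine. That also feeds in salt, which can slow the reaction even when final conversion is unchanged. I'll run particle-free mixtures at 20, 50, 100, 150 and 200 mM, holding pH, glutaraldehyde and residence time constant. I'll also run 50 mM with 150 mM NaCl, since a slowdown there implicates salt. Dividing each blank-corrected outlet reading by the high doses' common 24-hour absorbance gives apparent conversion. I'll take whichever dose leads at 20 minutes, then verify it by aldehyde assay, because my detector misses colorless products.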